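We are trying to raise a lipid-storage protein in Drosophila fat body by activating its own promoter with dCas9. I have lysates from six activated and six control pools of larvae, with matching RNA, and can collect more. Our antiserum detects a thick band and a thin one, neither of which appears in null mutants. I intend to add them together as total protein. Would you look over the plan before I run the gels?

Keep the two measurements apart. Your null mutants establish that both bands depend on the gene, but either could stay level when you drive the promoter harder. Mouse neurons illustrate this: activating Cnr1 strengthens the minor ~45 kDa band seen with Immunogenes anti-CB1 about two to five times, leaving the major ~33 kDa band much as it was. Not every lab gets the same outcome, so test what happens in your larvae.

If just one band responds, rising F-fold from a fraction f of the control signal, your total changes by 1 + f(F − 1). Were a band holding a tenth of the signal to quadruple, you would see only 1.3-fold.

1. Serially dilute a lysate to find a linear exposure for each band.
2. In pilot pools, correct each band for loading and express it relative to that band's control average.
3. Select whichever responds, whether thick or thin, and confirm it in larvae from a new cross.
4. Present both bands, check that the RNA moves the same way, and seek support from another antibody or a functional assay.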